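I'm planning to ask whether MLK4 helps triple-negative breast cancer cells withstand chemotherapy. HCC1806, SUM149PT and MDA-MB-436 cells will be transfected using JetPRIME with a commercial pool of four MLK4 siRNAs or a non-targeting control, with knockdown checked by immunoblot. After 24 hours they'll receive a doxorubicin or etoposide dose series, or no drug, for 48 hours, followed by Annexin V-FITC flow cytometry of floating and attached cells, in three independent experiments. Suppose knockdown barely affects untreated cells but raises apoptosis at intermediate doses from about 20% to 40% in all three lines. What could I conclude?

Let's draw the four conditions. Knockdown alone does almost nothing, drug gives 20% apoptosis, and together they give 40%. We can't get that by adding two independent toxicities, so it looks like sensitisation. Collecting the floating cells also means we haven't discarded the dying ones.

Could the readout fool us? Doxorubicin fluoresces and can spill into the FITC channel. But both siRNA groups get the same dose, so knockdown would have to change drug accumulation enough to push a fifth of the cells across the gate. Etoposide has no such fluorescence, so the same result with it rules this out as the general explanation. Drug-treated, unstained cells will let us set the gates.

Next we ask whether the siRNAs hit something else. The immunoblot shows that MLK4 fell, and using one pool in three lines could repeat an off-target effect. However, pooling four sequences dilutes each one's unintended effects, and the non-targeting control covers transfection stress. An off-target would need to double drug-induced death in three backgrounds while sparing untreated cells. That is possible, but MLK4 loss is the likelier cause.

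So we can conclude that MLK4 knockdown sensitises these three lines to doxorubicin- and etoposide-induced apoptosis, supporting a role for MLK4 in withstanding these drugs. Rescue with siRNA-resistant MLK4 would secure the attribution. Both drugs poison topoisomerase II, so our claim covers that class at 48 hours, with other chemotherapies, mechanism and long-term survival still to test.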